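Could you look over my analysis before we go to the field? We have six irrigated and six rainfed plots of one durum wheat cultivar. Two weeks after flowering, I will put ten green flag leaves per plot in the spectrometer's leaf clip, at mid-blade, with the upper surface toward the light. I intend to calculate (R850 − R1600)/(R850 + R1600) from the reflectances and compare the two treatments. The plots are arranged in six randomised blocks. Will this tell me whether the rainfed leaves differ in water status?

A durum flag leaf gives a wetter reading on a 1600 nm index from its lower face than from its upper face. That causes trouble when people clip either side at will, or pool datasets taken from opposite sides, because a difference in orientation can then look like a difference in water status.

You will be measuring the upper surface of every leaf in both treatments, so orientation cannot contribute in that way. Indices using 1600 nm are also among the most sensitive to water regime, which makes yours a good choice. You have no need to scan the reverse sides or fit a leaf model to answer this question.

Take your white references as usual and note the surface in the data file for anyone who uses it later. Calculate the index for each leaf, then average the ten leaves to obtain one value per plot. Subtract the rainfed value from the irrigated value within each block, and report the mean difference with its confidence interval. Go ahead with the index as planned.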